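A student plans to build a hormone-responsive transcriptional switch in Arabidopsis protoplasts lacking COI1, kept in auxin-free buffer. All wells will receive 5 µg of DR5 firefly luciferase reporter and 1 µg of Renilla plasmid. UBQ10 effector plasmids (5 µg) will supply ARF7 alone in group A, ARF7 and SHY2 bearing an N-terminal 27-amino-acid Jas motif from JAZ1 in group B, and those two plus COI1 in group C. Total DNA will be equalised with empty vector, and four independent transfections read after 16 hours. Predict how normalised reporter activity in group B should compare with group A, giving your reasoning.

ARF7 activates DR5 through its auxin response elements. SHY2 (IAA3) binds ARF7 through their C-terminal PB1 domains and recruits TOPLESS through its EAR motif. The question is whether enough functional fusion accumulates in group B.

Degradation is one concern. The Jas degron needs COI1, so jasmonate released during protoplast preparation cannot trigger its removal. SHY2 retains its auxin degron, however, and the cells contain some endogenous auxin. Aux/IAA half-lives are roughly tens of minutes or longer at low auxin, so the fusion should approach steady state within a few hours. Escaping repression would require turnover to hold it well below ARF7. With equal plasmid doses, the same strong promoter and no added auxin, partial weakening is more likely.

Timing could also matter if luciferase accumulated before the repressor. Each 5 µg dose is roughly 10¹² plasmids, ample for co-delivery to some 10⁴ to 10⁵ cells, and the small repressor should appear as early as ARF7. Any early luciferase, with a half-life of roughly a few hours, contributes little at 16 hours.

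Finally, the tag could obstruct SHY2, but it adds only about 3 kDa, far in sequence from PB1, and the short EAR motif generally works within fusions.

Group B should therefore show clearly lower firefly-to-Renilla activity than group A, plausibly by severalfold as a rough estimate, because Jas-SHY2 represses ARF7 and cannot be removed through COI1.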